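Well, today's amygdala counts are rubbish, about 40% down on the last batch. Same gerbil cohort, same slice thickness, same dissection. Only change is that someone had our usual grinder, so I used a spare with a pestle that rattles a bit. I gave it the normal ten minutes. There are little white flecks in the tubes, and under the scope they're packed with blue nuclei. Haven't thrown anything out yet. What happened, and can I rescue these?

The loose pestle almost certainly left the tissue incompletely ground. Your missing nuclei are in those flecks, and since fixed nuclei are tough, you should get most of them back.

1. Keep the tubes at 4°C and note each remaining volume, plus what you removed for counting.
2. Get the usual grinder back, or another with a snug pestle, and try one sample first.
3. Let the flecks settle or spin gently, and save the liquid, which contains free nuclei. Transfer the sediment to the grinder in 1 to 2 mL of your dissociation solution, typically 40 mM sodium citrate with 1% Triton.
4. Grind for two or three minutes at a time, checking a drop with DAPI after each round. Stop when the clumps have gone, or if nuclei start looking ragged.
5. Pool with the saved liquid and rinses from the pestle, grinder and tube. Measure the new volume, top up the DAPI, mix well and recount. Four aliquots should agree within about 10%.

If the count recovers, do the rest. Don't filter out the flecks or scale up today's numbers, since the trapped fraction will differ between tubes, and redo any NeuN percentages too.

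If a smooth suspension still reads low, check the dilution arithmetic and recount a stored sample from the last batch. Flag any that won't dissociate as underestimates.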